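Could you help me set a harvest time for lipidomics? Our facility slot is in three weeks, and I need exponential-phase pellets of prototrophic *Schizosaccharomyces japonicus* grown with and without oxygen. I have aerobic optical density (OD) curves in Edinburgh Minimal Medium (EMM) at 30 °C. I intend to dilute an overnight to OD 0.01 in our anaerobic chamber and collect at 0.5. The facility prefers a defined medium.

First establish that EMM sustains growth in your chamber. This species needs no added sterols and can approach aerobic rates in anaerobic EMM at 37 °C, but outcomes vary between laboratories. The cause is untested, so raising the temperature is no guarantee. Direct inoculation would also carry lipids made in air into your samples.

1. Prepare EMM, yeast extract with supplements (YES), and a defined backup. For the backup, use yeast nitrogen base (YNB) without amino acids, with 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Keep the supplements for your prototroph, since this is the tested formulation. Add no ergosterol or Tween 80.
2. Grow an aerobic overnight in each medium at 30 °C.
3. Inside the chamber, at your intended temperature, inoculate matching oxygen-purged medium and grow to the end of exponential phase. This dilutes inherited sterols and unsaturated fatty acids.
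4. Start pilot flasks from these precultures, and run aerobic flasks of each medium alongside. Anaerobic YES is your positive control.
5. Take *S. pombe* through the same passages. A few early divisions are normal, but sustained growth suggests oxygen contamination.
6. Keep EMM if growth continues after the preculture. If it fails while aerobic EMM and anaerobic YES grow, the problem is specific to that medium under your conditions. Use the YNB recipe for both arms.
7. Measure lag and plateau in the chosen medium. Fit ln(OD) against time over the exponential region to obtain the slope μ. Doubling time is ln(2)/μ.
8. Calculate harvest time as lag + ln(0.5/0.01)/μ, which is the lag plus about 5.6 doubling times. Confirm that OD 0.5 is still within exponential phase.
9. Repeat the same passages for the real samples. Count cells at harvest, because anoxia changes cell dimensions and equal ODs may hold different numbers.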